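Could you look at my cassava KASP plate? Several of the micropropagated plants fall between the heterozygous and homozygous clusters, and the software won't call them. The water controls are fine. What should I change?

My first change would be to dilute and even out the DNA. Cassava extracts carry polysaccharides and phenolics, and inhibited or underloaded wells often drift between clusters. Rerun the uncalled samples in duplicate at the original concentration, 1:5 and 1:10, beside known heterozygotes, both homozygotes and the mother plants if you have them. Aim for roughly 10 to 30 ng per 10 µl reaction, preferably measured by fluorescence.

The pattern should separate the causes, listed here with the likeliest first.

- If dilution moves the points into a cluster, the problem was inhibitors or excess DNA. If they weaken or stay erratic, re-extract young leaves using CTAB with 2% PVP and an extra 70% ethanol wash. Dissolve in water or low-EDTA buffer, since EDTA ties up magnesium.
- If they lie closer to the origin than the called samples, amplification probably hasn't finished. Add three cycles of 94°C for 20 seconds and 57°C for 60 seconds, then read below 40°C. You can repeat this up to about three times while the water controls stay negative. Try it on your existing plate first if it is still sealed.
- If the signal is strong and repeatably intermediate, suspect mixed DNA, which clean water controls don't exclude. Extract again from one leaf of a single shoot, cleaning tools between plants.
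- If a fresh extract and the mother plant both give that same position, a variant under a primer or an amplified paralogue is likely. Check the primers against the cassava genome and redesign from the other strand, or use a nearby marker.

Micropropagated plants should match their mother, so I would consider a chimera or copy number change only if fresh extracts repeatedly differ from her. For any that remain unresolved, Sanger sequence across the SNP with primers outside the KASP sites, and leave them uncalled until then.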